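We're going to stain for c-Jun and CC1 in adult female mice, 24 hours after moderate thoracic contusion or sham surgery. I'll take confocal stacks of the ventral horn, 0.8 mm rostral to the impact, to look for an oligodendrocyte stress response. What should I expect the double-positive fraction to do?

That depends on whether a label established in healthy tissue selects the same cells after damage. Other lineages can share it in a new state, bringing their own properties along. Cold-exposed brown fat is an example: the macrophage marker F4/80 also stains expanding dendritic cells, which probably explain much of the apparent macrophage proliferation.

Your fraction may well rise, but stressed neurons expressing c-Jun could produce that rise with oligodendrocytes unchanged. I can't predict its size.

By this time, grey matter neurons near the lesion can be CC1-positive, even though CC1 stays dependable in shams and in injured white matter. Add NeuN, and look for large cell bodies with pale nuclei. Then calculate c-Jun positivity per mouse, separately for neurons and for cells with both CC1 and nuclear SOX10. Only a rise in the latter supports an oligodendrocyte response.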